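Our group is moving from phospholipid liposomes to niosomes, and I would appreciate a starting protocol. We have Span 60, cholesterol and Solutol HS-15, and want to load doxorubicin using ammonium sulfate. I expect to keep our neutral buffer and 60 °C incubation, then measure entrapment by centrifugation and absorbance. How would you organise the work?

Change the drug incubation to room temperature and pH 9 Tris. Your usual conditions entrap only about a fifth in niosomes of these ingredients. Even in Tris, heat costs about half the entrapment, most likely because the membrane stops holding its gradient.

1. Dry 120 µmol of Span 60, cholesterol and Solutol, at 55:35:10 by moles, from chloroform.
2. Hydrate above 53 °C in 5 mL of 120 mM ammonium sulfate, sonicate, and extrude at 100 nm.
3. Gel-filter 1 mL into 0.1 M Tris, pH 9.0, collecting 5 mL.
4. Combine nine volumes with one of 1 mg/mL doxorubicin in saline, and wait 60 minutes at room temperature.
5. Save some suspension, pellet the remainder at 4 °C, and calculate the fraction missing from the supernatant.

Carry no-gradient and vesicle-free samples through too. Tris about doubles apparent entrapment relative to PBS, but considerable uptake requires no gradient and could reflect binding or precipitation.

These effects are known for unextruded 45:45:10 vesicles and probably extend to this recipe. Adopt it, and budget for roughly 55–70% measured entrapment.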